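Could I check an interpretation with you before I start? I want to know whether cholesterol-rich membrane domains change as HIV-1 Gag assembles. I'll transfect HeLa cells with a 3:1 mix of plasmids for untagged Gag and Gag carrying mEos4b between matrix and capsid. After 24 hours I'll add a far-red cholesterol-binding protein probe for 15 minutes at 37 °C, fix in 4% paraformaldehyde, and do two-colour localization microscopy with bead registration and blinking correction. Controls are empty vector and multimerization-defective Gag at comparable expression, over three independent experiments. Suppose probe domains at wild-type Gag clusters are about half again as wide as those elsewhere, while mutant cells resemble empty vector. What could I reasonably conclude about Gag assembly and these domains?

If I follow a Gag molecule, it reaches the inner leaflet, joins a lattice and completes a shell in roughly ten minutes. At 24 hours new shells are still starting, so fixation catches a mixture of growing and finished buds. Would carrying mEos4b derail that journey? It would have to distort most lattices to mislead me, but the matrix-capsid junction tolerates insertions, and about three quarters of the neighbours are untagged. That dilution generally restores normal particle shape, so I expect representative assembly.

On the outer leaflet, accessible cholesterol meets the probe for 15 warm minutes while Gag keeps assembling underneath. Bound probe could stabilize patches, and some will be internalized. However, control cells experience the same treatment, so a general probe effect would not explain a 50% difference specifically at wild-type clusters. It mainly makes me cautious about absolute widths.

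I also wonder whether Gag enlarges the patch it lands in or simply settles in an already large one. Pure selection would leave the cell's overall size distribution unchanged, whereas remodelling would add large domains relative to empty vector, which the planned images can show. As the membrane bends into a bud roughly 120 to 150 nm across, its shape also contributes to the apparent width, so I would not translate width directly into cholesterol recruited.

I would conclude that Gag assembly sites are associated with wider domains of accessible outer-leaflet cholesterol, and that this depends on Gag's ability to multimerize. Local reorganization by the growing lattice is the likeliest explanation, and an excess of large domains over empty vector would support saying that Gag enlarges them. The result would not establish whether domains grow or merge, or whether budding requires them.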